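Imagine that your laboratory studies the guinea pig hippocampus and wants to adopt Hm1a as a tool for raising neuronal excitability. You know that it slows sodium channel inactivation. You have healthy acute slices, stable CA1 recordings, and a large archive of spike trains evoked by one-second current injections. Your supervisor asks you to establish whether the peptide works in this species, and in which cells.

Most of you would collect more spike trains, and you might wrongly conclude that nothing happens. Current from the pipette probably misses the amplification that synaptic signals receive in dendrites. So arrange for a synaptic input to behave like a coin toss, and ask whether the drug biases the coin.

Begin in whole-cell current clamp near −60 mV, allowing yourself up to 50 pA and no synaptic blockers. Shock the Schaffer collaterals, which recruit pyramidal cells and, through them, oriens interneurons. Angled parasagittal slices help retain that wiring, while alveus stimulation bypasses the relay. Find the strength at which ten shocks at 1 Hz yield four to six spikes. Now add 50 nM Hm1a and deliver exactly the same shocks. The change in spike probability is your answer, and adjusting the stimulus too early would erase it.

Which cells should change? In juvenile wild-type mice, expect both kinds to, even with inhibition fully present. Interneurons are richer in NaV1.1, yet pyramidal cells respond too. For guinea pigs this is only a prediction, so test both against time-matched vehicle.

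Three supporting measurements follow. First, return to half-maximal spike probability and divide the new intensity by the starting one. Anything below one points to heightened excitability. Second, compare thresholds at that matched probability, where the upstroke reaches 10 mV/ms. The mouse expectation is a drop of around 3 mV in alveus-driven interneurons. Third, verify threshold with 10 ms somatic pulses at rheobase. Throughout, record the fiber volley and field EPSP slope, because the input itself could change.

Finally, remember that ten coin tosses are noisy, so draw conclusions from groups of neurons. A response does not tell you how much NaV1.1 a cell has, or what happens at high stimulation frequencies. And keep your long injections for fast-spiking cells that cannot sustain firing, where they remain informative.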